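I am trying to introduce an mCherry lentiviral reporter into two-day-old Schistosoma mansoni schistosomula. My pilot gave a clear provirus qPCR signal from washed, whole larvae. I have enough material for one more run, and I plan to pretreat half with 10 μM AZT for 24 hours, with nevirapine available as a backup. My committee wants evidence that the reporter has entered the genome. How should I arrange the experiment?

Spend those larvae on a heat-inactivated control and junction sequencing. In intact schistosomula, expect about as much provirus signal with AZT as without it, even when integration occurs. Nevirapine can be equally ineffective despite needing no metabolic activation. The evidence is limited and the cause unknown, so keep any drug arm exploratory.

1. Split DNase-treated vector into matched doses, and heat one at 65°C for two hours. Measure early and late cDNA 24–48 hours after exposure. The heated arm should approach background.

2. Preamplify between vector and host retrotransposons with two independent anchor sets, then run vector qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. The active arm should be clearly higher.

3. Sequence junctions, requiring the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Deduplicate and merge sites within 250 bases. Separately report the minority where the long terminal repeat's final CA directly meets host DNA.

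Heat-sensitive signal plus authentic junctions supports your claim. If either is missing, suspect plasmid or unintegrated DNA.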